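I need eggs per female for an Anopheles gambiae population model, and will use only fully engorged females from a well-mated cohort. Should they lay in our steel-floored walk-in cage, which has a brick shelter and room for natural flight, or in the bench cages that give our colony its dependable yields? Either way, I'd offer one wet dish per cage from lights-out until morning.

Unfed females are the obvious threat to such an average, but your selection excludes them. Less obvious is that you will equate what reaches a container with what was produced. That fails when the container is inconspicuous and its surroundings offer a convincing substitute.

In the dark walk-in, the steel probably looks like water, and eggs often end up on it. Your fecundity estimate would be too low, by an unknown margin, and the model would underpredict population growth.

Use the bench cages, which already collect well and need no extra light. If free flight is essential to the question, give up complete darkness in the walk-in. Stand the dish next to the shelter before dusk, and train a faint, cool lamp on it until morning. Since that isn't known to capture every egg, also clean and mark some floor patches beforehand, scale their counts to the whole floor, and add the result to your dish total.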